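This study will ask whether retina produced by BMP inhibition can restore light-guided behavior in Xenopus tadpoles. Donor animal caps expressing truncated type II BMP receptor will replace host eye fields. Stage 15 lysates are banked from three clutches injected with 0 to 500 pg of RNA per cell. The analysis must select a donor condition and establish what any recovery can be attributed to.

Donor selection will precede behavioral analysis and will not use retinal yield. The receptor can suppress Activin/Nodal–Smad2 at doses giving incomplete BMP blockade, and joint suppression favors retina, so the most productive dose may be the least interpretable.

We will quantify phospho-Smad1/5/8 and phospho-Smad2 as (treated band/loading) divided by (sibling control band/loading), after confirming constant total Smads. Caps given 100 µM SB431542 will validate the Smad2 readout. Because cross-inhibition is inconsistently reported, these measurements will determine whether it occurs here.

Only doses retaining phospho-Smad2 within control variation will be eligible, and we will select the one with the lowest BMP activity. If no effective dose is eligible, we will test 10–20 µM dorsomorphin by the same rule or attribute recovery to dually inhibited tissue.

Behavior will be compared across untreated, BMP-inhibited, SB431542-treated and doubly treated grafts. Extension to other donor tissues will require retinal comparisons with and without Activin/Nodal inhibition, as maintaining both blocks can lower eye-field transcripts in adherent human embryonic stem cells.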